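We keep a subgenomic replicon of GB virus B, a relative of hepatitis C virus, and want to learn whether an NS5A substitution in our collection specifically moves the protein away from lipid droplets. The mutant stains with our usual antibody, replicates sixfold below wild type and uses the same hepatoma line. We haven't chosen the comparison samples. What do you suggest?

Notice that the substitution lowers total output too. When there is less of something, it may occupy a different selection of sites even though its targeting is intact.

Scarce NS5A might therefore seem to avoid droplets, and you would infer a targeting signal that isn't there. I can only suspect this for your replicon. Even for hepatitis C the evidence from different groups is mixed, so it needs a direct check.

Pick two other mutants, altered in a functionally separate region, whose replication and viral protein are equally reduced on the day of imaging. Stain them beside your mutant and wild type, with a polymerase-dead sample for background. Score droplet proximity and puncta number separately. Displacement seen only in your mutant argues against simple scarcity. Plasmid expression can add information, but some hepatitis C mutants cluster only in that setting, so confirm whatever it shows in replicating cells.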